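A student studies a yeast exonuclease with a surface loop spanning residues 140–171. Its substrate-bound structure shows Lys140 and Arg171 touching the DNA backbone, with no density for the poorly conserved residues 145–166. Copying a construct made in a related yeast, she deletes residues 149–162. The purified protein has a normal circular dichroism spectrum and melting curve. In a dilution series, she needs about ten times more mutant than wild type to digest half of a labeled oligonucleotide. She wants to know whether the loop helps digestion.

**When does a copied deletion exaggerate a loop's role?**

It does so when it takes away a substrate-contacting hinge residue, whose loss gets blamed on the entire loop.

**Does that apply to her construct?**

It does not. Lys140 and Arg171 are retained, and both endpoints fall well within the disordered interior. She can interpret the mutant as it stands.

**What should she conclude?**

The protein is folded yet about tenfold less effective, so the ordinary reading holds. The body of the loop probably helps the enzyme digest this oligonucleotide.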